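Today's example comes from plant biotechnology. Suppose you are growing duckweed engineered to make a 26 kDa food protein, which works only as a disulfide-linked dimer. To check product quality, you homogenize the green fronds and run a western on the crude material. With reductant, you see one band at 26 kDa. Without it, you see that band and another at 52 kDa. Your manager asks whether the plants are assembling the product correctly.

Twice 26 is 52, so it is tempting to say yes. But what else runs there in green tissue? The large subunit of Rubisco does, in enormous amounts. Antibodies can give more nonspecific signal on it when you leave the reductant out. Background can thus come and go exactly as your dimer would, and your tidy reduced lane tells you nothing about specificity in the lane beside it. Suspect Rubisco first.

Here is what you do. Stain the membrane for total protein, lay the antibody image over it, and see whether your band shares the position and outline of the big Rubisco band. Then, most importantly, load the same amount of untransformed duckweed, also unreduced. Those plants make no product, so any band they give is off-target. Check too whether your monomer fades when the upper band appears, as you would expect with real assembly.

The evidence for this effect is slim and comes from Arabidopsis, and a true dimer could sit on top of Rubisco. That is why you run the untransformed lane before answering your manager.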